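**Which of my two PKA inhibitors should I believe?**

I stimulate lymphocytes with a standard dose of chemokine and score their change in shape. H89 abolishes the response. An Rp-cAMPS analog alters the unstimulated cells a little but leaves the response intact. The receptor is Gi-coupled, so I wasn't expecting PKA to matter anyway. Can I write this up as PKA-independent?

**Best answer**

Not yet. Keep the analog concentration fixed and use three- to fourfold less chemokine, checking that vehicle controls still respond. Compare each group with its own unstimulated baseline.

Rp compounds compete with cAMP, so they can work at rest yet lose out during strong stimulation. Gi coupling doesn't exclude this: CXCL12 rapidly raises cAMP in CEM T cells, partly via calcium.

Inhibition at the lower dose points toward PKA. The evidence for this comes mostly from one cell line, so confirm with a PKA biosensor and the anchoring disruptor Ht31.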